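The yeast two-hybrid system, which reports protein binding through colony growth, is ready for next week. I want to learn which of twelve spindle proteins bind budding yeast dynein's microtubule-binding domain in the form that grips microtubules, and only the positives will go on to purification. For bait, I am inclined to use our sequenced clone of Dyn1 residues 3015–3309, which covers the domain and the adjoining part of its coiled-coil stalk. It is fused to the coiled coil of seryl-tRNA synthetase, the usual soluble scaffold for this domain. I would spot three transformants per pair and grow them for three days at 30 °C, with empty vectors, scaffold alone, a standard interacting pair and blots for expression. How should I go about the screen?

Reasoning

Dynein's microtubule-binding domain switches between strong and weak binding, and the screen is meant to find partners of the strong form. The switch is controlled by how the two stalk helices line up. The alpha register grips tightly, while a slide of about one helical turn gives the weakly binding beta register.

That makes the scaffold more than a solubility aid. Joining the stalk to the synthetase's stable coiled coil fixes the alignment, so the exact junctions determine which form is favoured. Residues 3015–3309 include the right domain, but neither that range nor a clean sequencing result establishes that the fusion holds the right register. If it holds the weak one, a protein that recognises only the gripping form could give no colonies. Since only positives go forward, that partner would be lost for good.

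Would the controls reveal this? The standard pair shows that the reporter works, and the blots show that the proteins are made. Both would look perfect with a bait in the wrong state, and all three transformants would share the fault.

Growth caused by self-activation or by binding to the synthetase worries me much less, because the empty vectors and scaffold alone should expose it. A gripping bait might also be partly held on microtubules, away from the reporter genes. However, the promoters need only a few bait molecules, so partial sequestration is unlikely to silence them. Three days at 30 °C is a reasonable growth period.

I would therefore screen with a bait deliberately fixed in the alpha register. I am sure that register matters, although I cannot tell which one this clone has. Before next week, map both junctions against the coiled coil's seven-residue repeat, keeping the clone if it is in alpha and rebuilding it otherwise. Then confirm that the fusion binds tightly by pelleting it with microtubules alongside a weak-register version. Once it passes, run all twelve proteins with your proposed spotting and controls.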